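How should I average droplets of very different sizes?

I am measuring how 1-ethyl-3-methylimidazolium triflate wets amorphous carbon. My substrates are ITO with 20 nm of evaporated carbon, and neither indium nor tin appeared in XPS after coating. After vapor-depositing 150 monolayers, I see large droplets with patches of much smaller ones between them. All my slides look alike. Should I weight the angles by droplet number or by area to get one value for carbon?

Best answer: Hold off on averaging, because the small droplets may be on ITO. A short-chain triflate can open this kind of coating by roughly 100 monolayers. Your XPS describes the slides before that could happen, and matching slides can share the same damage.

Image those patches by SEM at 20,000–100,000×, looking for ITO grains and retracted carbon. Cross-check for AFM steps near 20 nm. Indium returning in XPS supports damage, though liquid can mask it.

Then run 25, 50, 100, 150, and 200 monolayers alongside separate bare ITO, keeping undosed references of both surfaces. Inspect the coating after each dose, since the evidence for the limit is mainly qualitative. Compare angles and roughness at a common dose below any damage, perhaps 50, avoiding coating edges. If the liquid is continuous there, report that, as later droplets may rest on a wetting layer.

If your present slides are damaged, call their values apparent angles on an altered surface. They probably understate carbon's wettability by an unknown amount, which no weighting will fix.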